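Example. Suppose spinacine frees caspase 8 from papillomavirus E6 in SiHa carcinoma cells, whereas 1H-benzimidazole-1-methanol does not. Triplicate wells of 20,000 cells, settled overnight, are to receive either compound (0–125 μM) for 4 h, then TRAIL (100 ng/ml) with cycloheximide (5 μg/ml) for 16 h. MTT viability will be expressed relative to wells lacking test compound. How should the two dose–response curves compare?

I start from why SiHa cells resist TRAIL: E6 binds procaspase 8 and promotes its loss, weakening the death receptor signal. Freeing caspase 8 should restore that signal. Cycloheximide blocks new synthesis, but the four-hour pretreatment gives caspase 8 some time to recover, and cycloheximide also depletes the short-lived inhibitor c-FLIP.

Could direct toxicity masquerade as sensitization? Either compound would have to reduce MTT signal substantially within 20 hours. Spinacine is a small, polar histidine derivative, and I see little reason to expect that at 125 μM or below. Compound-only wells would confirm this for both.

I also wonder whether TRAIL plus cycloheximide might kill so many cells that no further effect could show. That would require near-complete killing in the reference wells, which is unlikely in this resistant line. Partial killing is absorbed by the normalization, since those wells receive both agents too.

I therefore expect the spinacine curve to fall from 100% as the dose rises, reflecting restored TRAIL sensitivity, while the 1H-benzimidazole-1-methanol curve stays roughly flat near 100%. The gap should be widest at the highest doses.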